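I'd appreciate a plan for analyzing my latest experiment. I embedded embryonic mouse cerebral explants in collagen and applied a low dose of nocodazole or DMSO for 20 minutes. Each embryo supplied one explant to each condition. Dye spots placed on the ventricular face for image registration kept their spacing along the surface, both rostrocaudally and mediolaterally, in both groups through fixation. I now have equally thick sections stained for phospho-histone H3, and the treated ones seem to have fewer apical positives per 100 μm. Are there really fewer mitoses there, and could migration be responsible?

An ordinary paired comparison of your densities will answer the first question.

The concern with nocodazole arises when progenitors shorten and broaden, stretching the ventricular face so that an unchanged population looks sparser. Treated density must then be multiplied by the measured stretch. Not every lab finds this, so each preparation needs its own check. Your dye spots supply it: they stayed the same distance apart along both axes. A given length therefore represents the same amount of original tissue in both conditions, and you can proceed without adjustment.

1. Code the slides so that the scorer cannot tell which treatment they received. Choose sections from matching cortical regions, and exclude torn or obliquely cut ones by a rule set beforehand.
2. Define how close to the ventricle a positive cell must lie to count as apical. Apply that definition and one staining threshold throughout, spacing sections so that no cell is counted twice.
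3. Draw a line along the ventricular contour of each scored region and record its length and cell count.
4. Pool sections within each explant. Its density is 100 times the summed count divided by the summed length in micrometers.
5. Subtract the DMSO value from the nocodazole value for each embryo. Plot the pairs and give the mean difference with a confidence interval. A paired t test is suitable if the differences are roughly normal. Your sample size is the number of embryos.

If the interval lies below zero, you have evidence for fewer apical mitoses. Mention the stable dye spacing in your methods, since it supports that reading.

As for the cause, a reduction would fit with nuclei failing to reach the surface. However, a fixed count also depends on how long cells stay in mitosis, which nocodazole can prolong. Follow labeled nuclei in living explants if you want to measure how many arrivals are prevented.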